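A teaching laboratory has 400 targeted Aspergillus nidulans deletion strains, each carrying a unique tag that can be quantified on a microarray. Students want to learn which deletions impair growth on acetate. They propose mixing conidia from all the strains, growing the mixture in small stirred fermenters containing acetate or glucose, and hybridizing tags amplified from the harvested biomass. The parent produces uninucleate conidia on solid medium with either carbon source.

The harvested biomass will be mycelium, whose nuclei remain in connected hyphae however well the vessel is stirred.

**1. Why does that threaten the measurement?**

Random early advantages may become large differences in biomass, and replicate fitness scores can correlate as weakly as 0.1. The variation is already in the DNA sample, so an array inherits it just as a sequencer would.

**2. How should the students grow and sample the mixture?**

They should retain some starting spores, spread the others on replicate acetate and glucose agar, and amplify tags from the well-mixed conidia that subsequently form. Each strain's fitness is log2(final/starting normalized signal). A correlation near 0.6 is a sensible planning figure. It rests on little evidence, so they should first compare a few replicates and check known acetate mutants.

**3. One deletion falls equally on both agars. Is it a hit?**

No, it probably impairs growth or sporulation generally. An acetate-specific mutant must be depleted relative to both the starting spores and the glucose harvest, and should then be retested alone.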